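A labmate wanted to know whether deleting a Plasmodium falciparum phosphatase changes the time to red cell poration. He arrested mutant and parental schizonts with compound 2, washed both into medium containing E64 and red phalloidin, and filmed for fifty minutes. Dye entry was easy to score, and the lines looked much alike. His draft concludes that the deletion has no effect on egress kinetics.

Timing poration under E64 is common, but the drug can roughly double the time to vacuole rupture and poration, and may hide differences even between equally treated lines. He should repeat without E64, timing from washout and choosing his window from a 30-minute pilot. Where poration is too brief to catch, host rupture gives its upper bound. E64 belongs in a separate arm. Because the evidence is limited and mixed across labs, he should check the mutant-minus-parent difference with and without it in independent experiments.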